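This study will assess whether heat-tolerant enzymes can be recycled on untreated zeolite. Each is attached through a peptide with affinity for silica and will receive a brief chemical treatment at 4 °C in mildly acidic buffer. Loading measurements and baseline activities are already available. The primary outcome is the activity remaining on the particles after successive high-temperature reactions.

Preparations will be crosslinked with 10% glutaraldehyde by default. Retention depends on a protein-to-protein network, and under these conditions a conventional 0.5% dose may secure only about half as much activity. Before interpreting reuse, we will expose treated and untreated aliquots to 1 M betaine, pH 6, which disrupts the peptide binding that ordinary washing spares. Activity in a treated sample's eluate will be classified as insufficient crosslinking. Because the default is not an established optimum, we will titrate from 0.5% to 10% where supplies permit, selecting the lowest level that prevents release and preserves activity.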